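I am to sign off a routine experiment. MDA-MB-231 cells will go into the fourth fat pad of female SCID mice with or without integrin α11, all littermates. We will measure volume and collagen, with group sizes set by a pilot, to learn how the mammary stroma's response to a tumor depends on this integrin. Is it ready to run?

Background differences between colonies are the obvious concern, but littermate controls cover that.

What makes me pause is a host comparison at a single location. Host effects can show in one tissue and vanish in another: with this line, Rag1-null strains can differ in the flank while looking alike in the fat pad. That misleads when one site is made to answer for other sites, or for the whole animal.

Our question, though, is about the mammary stroma itself. The fat pad is the tissue we want to understand, and no flank result could overturn what happens there. It is also where α11 loss is known to alter growth and collagen.

I'll approve the fat pad design as written, with the conclusions stated for the mammary environment.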